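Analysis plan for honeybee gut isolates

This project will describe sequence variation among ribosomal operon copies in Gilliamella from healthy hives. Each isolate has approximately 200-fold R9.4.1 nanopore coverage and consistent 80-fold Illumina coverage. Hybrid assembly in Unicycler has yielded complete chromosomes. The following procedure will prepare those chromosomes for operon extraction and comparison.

Operons extracted after short-read correction alone could show false variation, because short reads cannot be assigned confidently to individual copies. Each chromosome will therefore receive one basecaller-matched medaka round and then four NextPolish rounds. We anticipate a temporary rise to thousands of errors, chiefly homopolymer indels, followed by a fall to several per genome, compared with dozens if medaka were omitted. Intermediate sequences will not be analysed. As the benefit is unverified in this genus, we will also finish assemblies without medaka and inspect discordant sites with both data types.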